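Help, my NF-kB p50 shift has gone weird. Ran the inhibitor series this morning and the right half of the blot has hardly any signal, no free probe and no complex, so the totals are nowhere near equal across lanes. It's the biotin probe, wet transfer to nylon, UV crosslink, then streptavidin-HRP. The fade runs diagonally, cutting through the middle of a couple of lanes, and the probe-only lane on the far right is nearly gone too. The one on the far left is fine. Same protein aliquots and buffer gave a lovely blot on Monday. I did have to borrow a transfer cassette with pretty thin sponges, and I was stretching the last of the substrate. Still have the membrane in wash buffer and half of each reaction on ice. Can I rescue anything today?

Yes, you can probably rescue it today. A diagonal fade that cuts through lanes and takes out the probe-only control points to transfer or detection, so your binding reactions are probably fine. My first bet is poor contact from the thin sponges, followed by uneven substrate coverage.

Try the membrane first, since that takes about 15 minutes. Equilibrate it, cover it fully with fresh substrate (about 0.1 mL per square centimeter) for five minutes, and reimage. Borrow some if necessary, as ordinary HRP western ECL will do. If the right side returns, it was coverage. If the same diagonal remains, the DNA probably never transferred. Repeating the streptavidin-HRP is only worthwhile if that side was dry or uncovered during incubation.

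Meanwhile, pre-run a fresh gel and load the saved halves as soon as you can. A few hours on ice is usually tolerable, and the no-inhibitor lane will show whether the complex survived. Use your usual cassette or add filter paper until the stack is snug, roll out bubbles, and submerge it completely. Transfer in cold 0.5x TBE at about 380 mA for 30 to 60 minutes, then crosslink the whole membrane evenly.

Don't quantify the faded blot, even as bound to free ratios, because the loss varies within lanes and could mimic inhibition.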